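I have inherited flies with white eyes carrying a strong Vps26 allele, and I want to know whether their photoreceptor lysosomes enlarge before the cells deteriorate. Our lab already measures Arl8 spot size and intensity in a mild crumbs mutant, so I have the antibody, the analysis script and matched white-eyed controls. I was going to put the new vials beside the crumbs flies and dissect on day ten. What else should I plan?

Work out a separate light exposure for Vps26. A mild crumbs retina can tolerate ten 12-hour days at 2,100–2,500 lux, but strong Vps26 mutants can lose rhabdomere integrity within about four days in somewhat dimmer light, despite dark nights. Your day-ten spots could simply reflect dying cells.

Pilot both brightness and duration. You might try 500, 1,200 and 1,800 lux at the vials, sampling on days one, two and four. These are only starting guesses. Keep 12-hour nights, 25°C and food containing carotenoids, and include controls at every setting, plus siblings kept in darkness.

Dissect about six hours after lights-on and stain for Arl8 alongside phalloidin. Wherever rhabdomeres deteriorate, shorten or dim the exposure. Among the safe conditions, favour one where controls show Arl8 rows near the rhabdomere bases. Room light reveals some endolysosomal defects in other mutants, but a negative Arl8 result without those rows is inconclusive.

Then repeat the chosen condition with fresh flies, dividing spot size and intensity by the same experiment's control mean. Enlargement alone will not prove that degradation is impaired.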